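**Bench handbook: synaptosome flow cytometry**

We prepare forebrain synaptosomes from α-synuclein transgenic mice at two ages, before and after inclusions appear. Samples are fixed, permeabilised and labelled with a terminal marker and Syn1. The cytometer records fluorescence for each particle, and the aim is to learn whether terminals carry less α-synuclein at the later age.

1. Label a parallel aliquot with the marker and a C-terminal α-synuclein antibody, because aggregation may block Syn1's site (residues 91–99) and mimic depletion.
2. Gate on the marker, so that faint terminals still count.
3. Calculate 100 × (1 − older mean / younger mean) for each antibody from background-corrected mouse averages. Prioritise these intensities, since percent-positive values can diverge sharply between antibodies.
4. Take a drop in both as support for depletion. Flag Syn1-only loss as possible, unproven masking, because those particles may retain protein.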